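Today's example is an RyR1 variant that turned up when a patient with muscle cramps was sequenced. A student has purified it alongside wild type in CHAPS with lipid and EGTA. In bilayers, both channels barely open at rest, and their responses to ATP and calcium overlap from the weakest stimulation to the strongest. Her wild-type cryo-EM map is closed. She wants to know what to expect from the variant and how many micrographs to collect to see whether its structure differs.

Start by predicting a closed majority, and budget for an ordinary closed-state reconstruction. When would that be a mistake? It can go wrong when a mutation sensitizes the channel. CHAPS with lipid can favor opening, and a receptor with weakened closed-state contacts may then be mostly open on the grid despite being silent at rest. The warning sign is that it opens much more than wild type under gentle stimulation. But look at her curves. They overlap even at the weak end. This variant is not sensitized, so she has no reason to expect it to open in a preparation that leaves wild type closed.

Her second step is to freeze the variant just as she froze the control, with the same detergent, buffer and grid support, and to process it the same way. You would do that for any structural comparison.

Third, she collects a pilot dataset, classifies it and counts the usable particles. The number of micrographs is N divided by the product of p and f. Here N is the number of particles she needs, p is the usable yield per micrograph, and f is the fraction in her desired state. Suppose she wants 120,000 particles, gets 50 per micrograph, and can place four fifths in the closed class. She would need 3,000 micrographs, plus a margin in case the variant resolves less well. She has no need to add a modulator or book extra days to chase a scarce closed class.

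Fourth, she confirms the state from the inner helices and gate radius, since the cytosolic shell alone does not tell you whether a pore is open.

Finally, she aligns the two closed maps and examines the region around the substitution. She reports her class sizes as particle fractions and takes open probabilities from the recordings. Here the straightforward plan is the right one.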